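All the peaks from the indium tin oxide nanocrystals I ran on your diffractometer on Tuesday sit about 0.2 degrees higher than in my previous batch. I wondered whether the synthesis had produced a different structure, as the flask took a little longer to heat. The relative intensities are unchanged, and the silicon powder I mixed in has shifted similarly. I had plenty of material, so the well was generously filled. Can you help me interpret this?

This is almost certainly a sample height error, and it gives you no reason to doubt the synthesis. The silicon shifted too, and its lattice cannot have been affected by your heating rate. In reflection geometry, powder standing above the rim moves every peak to higher angle, and about 0.4 to 0.5 mm is enough to give 0.2 degrees on a typical instrument.

You can rescue Tuesday's data by using the silicon as your reference. With copper Kα1 radiation, its first three peaks belong at 28.44, 47.30 and 56.12 degrees. Subtracting the offset at the nearest silicon peak is fine for a quick comparison. For lattice parameters, fix the silicon cell at 5.431 Å and refine specimen displacement, since the shift shrinks with the cosine of theta. Correct the earlier pattern too if it contains silicon. Only a difference that survives correction would suggest a real change, such as in tin content.

Next time, level the powder flush with the rim using a glass slide, and check that the holder is clean and properly seated. If a flush sample still shows the shift, ask for the instrument's zero offset to be checked against a standard.

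To see whether the slower heating affected crystallite size, compare the peak widths, which this small height error barely changes.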